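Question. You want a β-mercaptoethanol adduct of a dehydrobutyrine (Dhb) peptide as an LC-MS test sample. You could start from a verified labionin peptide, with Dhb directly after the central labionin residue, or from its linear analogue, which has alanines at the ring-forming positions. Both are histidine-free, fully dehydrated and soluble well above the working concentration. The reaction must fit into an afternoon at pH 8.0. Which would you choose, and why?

Model answer. Precipitation might ordinarily decide between peptides, but both are amply soluble.

The choice rests on ranking one functional group in two frameworks. Accessibility alone is unreliable for this, because a ring that crowds a group may also make it intrinsically more reactive. Choosing the exposed, linear Dhb on steric grounds could cost the afternoon and yield nothing.

The ranking is known for only one scaffold with Dhb in this position, so it is a starting expectation here. Linear Dhb gives no detectable adduct under mild conditions, whereas labionin formation strongly activates it, notwithstanding the adjacent quaternary carbon. Distortion toward the product's geometry is the probable reason.

I would choose the labionin peptide and incubate it at 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. About a third should carry the +78.01 Da adduct after an hour. That reflects the rate, so I would continue to five hours, expecting over 70%.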